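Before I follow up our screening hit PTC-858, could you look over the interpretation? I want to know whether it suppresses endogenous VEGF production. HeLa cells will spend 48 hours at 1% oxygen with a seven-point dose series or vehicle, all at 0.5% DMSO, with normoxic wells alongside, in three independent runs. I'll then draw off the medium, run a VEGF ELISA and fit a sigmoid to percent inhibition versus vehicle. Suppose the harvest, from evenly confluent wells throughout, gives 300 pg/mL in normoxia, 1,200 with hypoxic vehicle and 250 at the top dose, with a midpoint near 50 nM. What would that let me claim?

The ELISA measures VEGF accumulated in the medium, so comparison with vehicle assumes similar numbers of producing cells. Toxicity or slowed growth could break that assumption. However, explaining a fall from 1,200 to 250 pg/mL would require roughly fivefold fewer cells, averaged over the incubation. Confluence can conceal modest differences in density, but evenly confluent wells are hard to reconcile with a deficit that large. Even 30% fewer cells would leave about 70% inhibition per cell.

Solvent, oxygen and incubation time are matched between treated and hypoxic vehicle wells. The remaining difference is that compound travels with the medium into the ELISA. It would need to suppress detection by about four-fifths, with nanomolar potency, which is unlikely for a small molecule in a washed sandwich assay. Spiking it into a VEGF standard would check this easily.

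The supported claim is that PTC-858 dose-dependently suppresses the output of endogenous VEGF from hypoxic HeLa cells, with a half-maximal effect near 50 nM. Inhibition at the top dose is about 79% relative to hypoxic vehicle, bringing the fourfold induction back to approximately the normoxic level. This justifies follow-up. It does not yet establish selectivity for VEGF or distinguish effects on transcription, translation and secretion, for which VEGF mRNA, cell-associated VEGF and an unrelated secreted protein are the useful next measurements.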